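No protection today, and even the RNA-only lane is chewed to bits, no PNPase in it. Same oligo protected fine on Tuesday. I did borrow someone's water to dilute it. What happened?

The borrowed water is my best bet. RNA that degrades without PNPase has met a contaminating RNase, and the water is the thing you know changed since Tuesday. Today's result says nothing about protection, so there's no reason yet to doubt your protein.

Throw out that dilution and anything else you made with the water, then dilute again from the stock using unopened nuclease-free water, fresh tubes and filter tips. If the water is innocent, the next suspects are the reaction buffer or another component shared by all the lanes, followed by the oligo stock itself, particularly if a tip went into it after touching something contaminated.

One gel should separate these. Before discarding everything, set up stock oligo in fresh water, in the borrowed water, and in fresh water plus reaction buffer. Incubate for 30 minutes at your assay temperature, and run them on a urea gel beside stock put straight into fresh formamide loading dye. If only the borrowed water sample degrades, you have your answer. If the buffer sample degrades, remake the buffer. If even the unincubated stock is in pieces, move to an untouched aliquot or reorder.

If you have plenty of protein, repeat the assay alongside with fresh reagents, including RNA alone, RNA plus protein, and RNA plus PNPase, so you don't lose a day. Wipe the bench and pipettes with an RNase decontaminant first. I wouldn't try to rescue any suspect solution, since autoclaving doesn't reliably destroy RNases and the usual inhibitors only cover the RNase A family.

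Once it works again, split the oligo into single-use aliquots at −80 °C and keep your own water in 1 mL portions, opening a new one for each experiment.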